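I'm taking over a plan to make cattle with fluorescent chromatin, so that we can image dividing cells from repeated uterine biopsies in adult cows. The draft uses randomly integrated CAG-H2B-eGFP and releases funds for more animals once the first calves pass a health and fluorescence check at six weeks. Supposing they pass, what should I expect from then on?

Six weeks is a very early sign-off for animals we need for years. Passing would show that the label works, while leaving adult health open. Pigs carrying CAG-H2B-eGFP with interferon-β matrix attachment regions and PGK-puro can look fine early, then become severely lame and ataxic at three to five months. Fusion protein load may explain it, or those extra elements may. For cattle this is a risk, and I can't borrow the pig timetable.

I'd rather start with one targeted copy and just enough signal. Placing IRES-H2B-eGFP in the 3′ untranslated region of one ACTB allele, without CAG or the extras, gives fertile pigs free of that disease through at least two years. Brightness in culture can drop by about half, so I'll test chromosome imaging in targeted bovine fibroblasts before cloning.

The cattle will still need their own health record, with gait and tremor scored blind to genotype alongside co-housed non-carriers. I'll rewrite the draft around the knock-in and hold the expansion money until the founders are healthy adults.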